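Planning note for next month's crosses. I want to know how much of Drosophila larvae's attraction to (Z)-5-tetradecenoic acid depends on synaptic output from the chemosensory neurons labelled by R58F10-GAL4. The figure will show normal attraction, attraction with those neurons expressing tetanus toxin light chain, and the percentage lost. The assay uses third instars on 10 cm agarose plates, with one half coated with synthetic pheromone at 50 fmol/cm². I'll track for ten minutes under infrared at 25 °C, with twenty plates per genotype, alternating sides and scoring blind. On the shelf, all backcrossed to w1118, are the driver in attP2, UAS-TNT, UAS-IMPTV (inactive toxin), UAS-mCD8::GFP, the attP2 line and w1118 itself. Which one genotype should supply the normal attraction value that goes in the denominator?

We want the denominator to show how our experimental larvae would behave if those particular neurons were still releasing transmitter. Plain w1118 lacks both transgenes, so it leaves too much unmatched. The driver alone, or driving GFP, accounts for GAL4 but tells us nothing about the toxin line. Alternating sides and scoring blind protect the measurement, though they cannot repair a mismatched genotype.

The natural choice is the driver crossed to UAS-IMPTV, because it matches GAL4 and expression of a nearly identical protein. But let's imagine that we get a handsome loss of attraction against that control. We would be crediting all of it to the labelled neurons, having never measured whether UAS-TNT changes behaviour without the driver. UAS insertions can leak, and tetanus toxin is an enzyme, so a little in the wrong neurons could affect sensing or crawling. Leaked inactive toxin would not reproduce that. Nor are we told that the two constructs share an insertion site. Backcrossing evens out the general background but removes neither leak nor insertion effects.

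We don't know that this happens in our stock, but it would change the very number we want. With illustrative preference scores of 0.6 for inactive toxin, 0.4 for undriven active toxin and 0.2 for the experimental larvae, we would report a 67 percent loss when adding the driver removed only 50 percent.

Crossing UAS-TNT to the attP2 line keeps the same toxin insertion, any leak and the landing site on both sides of the comparison. It leaves the driver construct itself unmatched, which is usually a smaller worry than an active neurotoxin and is easy to check.

So we should take the denominator from the offspring of UAS-TNT crossed to attP2, carrying one copy of each, with the toxin from the same parental sex as in the experimental cross. I'm fairly confident in that choice. We'll run the driver crossed to UAS-IMPTV alongside, to see whether GAL4 and inactive protein themselves lower attraction.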